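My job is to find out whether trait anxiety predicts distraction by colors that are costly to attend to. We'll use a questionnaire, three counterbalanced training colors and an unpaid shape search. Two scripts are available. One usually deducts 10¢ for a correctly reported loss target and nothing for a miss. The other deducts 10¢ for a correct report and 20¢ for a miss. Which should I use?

Both take money away, but they rank success and failure in opposite orders. People can learn from how an action compares with its alternative, so the smaller of two fines may serve as a prize.

In the second script, spotting the loss color leaves someone 10¢ better off. Colors trained that way capture attention much as gain colors do, probably through that relative reward. If anxious people showed more capture, I might call it vigilance for punishment when they had merely been better at learning to save money. Only the first script makes selection a bad bargain. It seems to invite people to give up, yet in practice they answer about two thirds of loss targets correctly, not far below neutral. I can't assume that for very anxious volunteers, so I'll pilot their accuracy and timeouts by color and block.

I'll take the first script, then. Correct loss responses will bring −10¢ four times in five and +10¢ otherwise, gain will be the reverse, and neutral responses and all errors and timeouts will bring nothing. Each trial will use the color that trails in correct responses, so that everyone selects all three equally often.

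Anxious participants might also be likelier to spot the color and hold back. I'll ask everyone to explain their earnings, count any mention of color as awareness, and look for loss capture concentrated in that group before interpreting a correlation with anxiety.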